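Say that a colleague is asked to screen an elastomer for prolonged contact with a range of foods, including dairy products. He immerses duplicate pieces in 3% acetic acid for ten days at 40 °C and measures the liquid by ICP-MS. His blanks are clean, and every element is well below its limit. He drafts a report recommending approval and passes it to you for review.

No single liquid gives the highest metal release for every elastomer and element. Acetic acid usually does for zinc and aluminium, and in some formulations for lead and nickel. In others, 50% ethanol yields far more lead or nickel, and lead can go from barely measurable to more than a hundred times that level. His comfortable margin therefore cannot clear the material for dairy use.

Ask him to run fresh duplicate pieces in each of the two liquids, fully immersed at 2 mL per cm² with cut edges counted. Blanks of both should accompany them from soaking to measurement. He must allow the whole ten days at 40 °C, because lead in ethanol may be too low to quantify after a day and still end up over the limit.

If the blanks show extra lead or nickel, or the duplicates conflict, he should locate the source and start again. Otherwise, he should tabulate both liquids' results and rewrite the recommendation around the higher value for each element.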